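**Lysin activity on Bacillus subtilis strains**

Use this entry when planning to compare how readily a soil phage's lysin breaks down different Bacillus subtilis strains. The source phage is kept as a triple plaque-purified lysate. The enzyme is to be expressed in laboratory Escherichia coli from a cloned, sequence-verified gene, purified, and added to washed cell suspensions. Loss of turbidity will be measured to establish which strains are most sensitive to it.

Run the standard turbidity assay and credit the activity to the cloned lysin.

Stock purity matters when a lysate is the material being tested. Even after three plaque purifications, two unrelated phages can share a stock, a finding from Paenibacillus soil myoviruses. Results obtained with a lysate therefore stay with that stock until assembly shows a single phage genome or its members are separated and retested. Here the test material is purified protein from a verified gene. No phage lysate enters the wells, so its composition cannot affect the reading.

1. Express the verified construct and process an empty-vector culture alongside it. The second preparation reveals any activity carried over from the expression host.
2. Purify the enzyme, check it on a protein gel, exchange it into assay buffer and measure its concentration. Comparisons need a known dose in a consistent buffer.
3. Harvest every test strain at the same growth phase, then wash and resuspend to the same optical density. Cell wall sensitivity changes with growth stage.
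4. Set up several enzyme concentrations, together with buffer-only and empty-vector controls for each strain. B. subtilis can lyse spontaneously in buffer, so each strain needs its own baseline.
5. Read optical density at 600 nanometres at short intervals and constant temperature. Frequent readings capture the initial linear decline.
6. Subtract the buffer control's rate of decline from the rate with enzyme, and divide by the mass of enzyme added. Use doses at which rate is proportional to dose, so that the values are comparable.
7. Repeat with three independent cultures of each strain to measure variation between preparations.

Rank the strains by corrected activity and file the results under the lysin's name and construct number, without sequencing the source lysate.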